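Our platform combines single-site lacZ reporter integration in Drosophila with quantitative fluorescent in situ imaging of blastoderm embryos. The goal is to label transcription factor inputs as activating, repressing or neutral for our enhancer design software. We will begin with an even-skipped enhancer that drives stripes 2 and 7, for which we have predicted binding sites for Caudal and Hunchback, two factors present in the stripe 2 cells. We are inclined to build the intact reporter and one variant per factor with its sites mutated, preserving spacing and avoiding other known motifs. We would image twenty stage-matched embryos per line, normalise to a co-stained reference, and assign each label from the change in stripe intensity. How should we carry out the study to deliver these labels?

Mutating a factor's sites tells you what those sites contribute while every other input is still present. Your software will probably treat the label as something the factor carries into new enhancers, so it matters whether Caudal and Hunchback act independently here.

There is good reason to doubt that. Hunchback can repress, as it does when setting the boundaries of stripes 3 and 7, yet it is abundant where stripe 2 forms, and Caudal can counteract its repression there. Consider what your three lines would then show. Removing Caudal sites releases Hunchback repression, stripe 2 fades, and you call Caudal an activator. Removing Hunchback sites changes little, because that repression was already held off, and you call Hunchback neutral. Both measurements would be right, but your software would then place Caudal sites expecting activation and Hunchback sites expecting nothing. A line lacking both separates the explanations, since a true activator should still be missed when Hunchback sites are gone, whereas a factor that only blocks Hunchback becomes dispensable.

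The edits themselves could also remove more than intended, because both factors bind similar AT-rich motifs, but your plan to avoid other known motifs should cover this as long as it includes each other's sites. Position effects are shared across lines through the single integration site. Twenty stage-matched, normalised embryos give a standard error under a quarter of the embryo-to-embryo spread, which is ample for substantial changes. Pooling stripes would lose information, though, because stripes 2 and 7 see very different concentrations of both factors.

Build four lines, adding the double mutant to your intact reporter and two single mutants, and score each stripe separately. If stripe 2 fades without Caudal sites and recovers in the double mutant, label Hunchback as repressing and record Caudal as relieving that repression. If the effects are independent, your simple labels stand. I think the interaction is likely enough that you should assign none before seeing that fourth line.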